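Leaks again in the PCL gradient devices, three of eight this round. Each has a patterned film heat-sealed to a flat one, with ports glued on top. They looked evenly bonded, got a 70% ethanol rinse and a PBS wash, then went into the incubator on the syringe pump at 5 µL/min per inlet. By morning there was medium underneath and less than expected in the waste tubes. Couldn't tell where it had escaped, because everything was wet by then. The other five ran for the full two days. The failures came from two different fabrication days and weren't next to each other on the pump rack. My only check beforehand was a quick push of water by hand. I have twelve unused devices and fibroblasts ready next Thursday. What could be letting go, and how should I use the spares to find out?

My first suspect is the glued ports, because many adhesives grip PCL poorly and loosen when warm and wet. Next is a patchy heat seal, which can look even without having fused. Third is a blockage driving up the pressure. A quick hand push would miss all three.

I'd use the spares this way:

- Tomorrow, put four through the usual ethanol and PBS, then run dyed medium at 37 °C and your normal flow on dry filter paper. Take time-lapse photos overnight to catch the first stain, including at the tubing connections.
- Also dry the three failures externally, plug their outlets and gently inject dye, which may locate the leaks in minutes.
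- Try the indicated fix on three more, running them for 48 hours.
- Keep five for cells, apply the fix, and run them overnight with sterile medium before Thursday's seeding.

A stain around a port calls for roughening the area, potting it in medical-grade epoxy with a full cure, and anchoring the tubing. Dye between the films means resealing with a longer dwell and even pressure, watching for collapse as PCL melts near 60 °C. If outflow slows before leaking, look for pinched channels or debris.

If the cause remains unclear, clamp the devices between acrylic plates with silicone gaskets at the ports, which supports both joints.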